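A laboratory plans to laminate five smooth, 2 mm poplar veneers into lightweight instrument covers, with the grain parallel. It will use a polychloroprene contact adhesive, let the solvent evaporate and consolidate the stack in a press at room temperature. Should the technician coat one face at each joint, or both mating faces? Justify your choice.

Model answer. Putting binder on both sides of a poplar joint recalls a known failure. When citric acid alone is used, the wood's own polymers form the bond, and two equally coated faces delaminate severely. The cause is unknown, but the resulting rule, one treated face against bare wood, concerns that reactive, hot-pressed process.

A contact adhesive brings its own polymer and needs no reaction with the wood. It works because two nearly dry films fuse when pushed together, and a dried film grips bare veneer poorly.

The technician should therefore coat both mating faces evenly, wait until they are touch-dry, align the sheets carefully and apply firm pressure across the whole area.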